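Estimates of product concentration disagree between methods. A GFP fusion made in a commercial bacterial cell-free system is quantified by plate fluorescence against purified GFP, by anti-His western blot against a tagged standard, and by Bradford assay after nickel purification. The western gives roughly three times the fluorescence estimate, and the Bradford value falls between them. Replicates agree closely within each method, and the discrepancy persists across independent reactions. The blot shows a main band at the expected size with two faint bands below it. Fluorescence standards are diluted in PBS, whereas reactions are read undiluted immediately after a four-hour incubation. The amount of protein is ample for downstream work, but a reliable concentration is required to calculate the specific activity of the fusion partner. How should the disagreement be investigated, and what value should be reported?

The likeliest explanation is that fluorescence underestimates the product, through immature GFP and mismatched standards, while the western also counts misfolded protein. For specific activity, report the concentration of full-length fusion in the purified preparation actually assayed.

1. Check the fluorescence first. Stop translation with chloramphenicol and reread over several hours with good aeration. A rising signal indicates incomplete maturation. Spike the standard into a no-template reaction to measure quenching, then read samples and standards diluted in the same matrix.

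2. Blot total and soluble fractions to reveal aggregated product. Quantify only the main band, within a linear dilution series. Anti-His response varies between proteins, so the standard itself may introduce bias. The faint bands are unlikely to explain a threefold gap.

3. Run all three methods on the same purified sample. The present Bradford value reflects purification losses and contaminants, so its intermediate position does not make it correct.

4. Remove imidazole and measure A280 using the fusion's calculated extinction coefficient, correcting for purity on a Coomassie gel. Agreement with BCA within about 20% is reassuring. Otherwise, amino acid analysis can settle it.

Report that purity-corrected value with its method and uncertainty, without averaging the original estimates. If activity must be measured in crude reactions, use the purified fusion as the western standard. GFP fluorescence does not establish that the partner is folded.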